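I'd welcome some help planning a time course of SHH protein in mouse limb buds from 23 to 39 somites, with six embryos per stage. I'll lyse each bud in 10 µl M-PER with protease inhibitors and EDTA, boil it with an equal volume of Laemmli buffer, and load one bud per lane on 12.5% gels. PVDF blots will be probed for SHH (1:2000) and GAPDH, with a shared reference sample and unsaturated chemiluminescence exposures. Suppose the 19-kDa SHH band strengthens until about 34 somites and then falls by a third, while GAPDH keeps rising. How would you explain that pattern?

I'm loading a whole bud per lane, so the band reports SHH per bud. Growth of tissue that makes no SHH would lower SHH/GAPDH, but it couldn't by itself weaken the raw band.

Could the extra protein in older lanes impair transfer or detection? It would have to cut efficiency by at least a third over the last five somites. I'd roughly estimate a few to twenty micrograms per bud, an ordinary load, with only a small fraction migrating near 19 kDa. That should be well within PVDF's capacity, so masking on this scale seems unlikely. I also wonder whether 10 µl extracts larger buds less completely, but rising GAPDH argues against a general failure, even though it is easier to extract than lipid-modified SHH.

I'd read this as a real peak in processed SHH per bud at about 34 somites, followed by a modest decline while the bud keeps growing. Removal then exceeds supply, through reduced production or processing, faster receptor-mediated degradation, or both, and the blot can't separate these. I'd report SHH per bud with GAPDH alongside, since dividing by GAPDH would exaggerate the fall. Measuring Shh mRNA at the same stages would help distinguish the mechanisms.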